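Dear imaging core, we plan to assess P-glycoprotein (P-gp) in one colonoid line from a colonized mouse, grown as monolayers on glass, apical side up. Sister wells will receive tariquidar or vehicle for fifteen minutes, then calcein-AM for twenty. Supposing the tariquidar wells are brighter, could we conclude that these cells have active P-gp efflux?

Your cells have to generate the signal themselves, and that can mislead when a treatment changes their ability to do so. It requires the compared groups to process the probe differently. Between germ-free and colonized mice they may: colonization can induce carboxylesterases along with P-gp, probably explaining brighter colonoids despite more pump. Closed colonoids also retain exported dye.

Your wells, however, share one line and one history, and differ only by minutes of inhibitor, so hydrolysis should be comparable. Their pumps face the medium. Calcein-AM works well under these conditions, so go ahead. Subtract background, compare mean cellular fluorescence across replicate wells, and read a reproducible increase with tariquidar as evidence of P-gp efflux.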